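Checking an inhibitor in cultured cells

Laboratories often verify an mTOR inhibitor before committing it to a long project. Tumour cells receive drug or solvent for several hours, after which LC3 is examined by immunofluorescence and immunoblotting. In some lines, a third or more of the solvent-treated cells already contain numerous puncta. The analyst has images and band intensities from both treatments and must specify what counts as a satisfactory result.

Determine the direction of the response with material of known activity before writing the specification. Autophagy consumes LC3-II as well as producing it. Where basal flux is high, an effective inhibitor may hasten autophagosome removal so much that puncta and band both fade, making a required increase misleading. Because support for this is limited, test your own line, dose and sampling time in at least three independent runs, and derive limits from the treated-to-solvent ratios. Accept a decrease only if lysosomal blockade with chloroquine prevents it, since reduced formation also lowers LC3.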